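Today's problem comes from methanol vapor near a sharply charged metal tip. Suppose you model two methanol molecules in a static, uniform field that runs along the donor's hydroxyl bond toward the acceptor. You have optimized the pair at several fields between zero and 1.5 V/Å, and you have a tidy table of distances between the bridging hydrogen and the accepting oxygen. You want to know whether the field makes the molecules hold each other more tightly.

A quick answer from that table could mistake a steady distance for a steady strength. A field polarizes the donor bond and draws electron density between the molecules, so binding can grow while the contact hardly moves. The contact's force constant won't settle it either, because it gives the well's curvature and you need its depth.

So calculate the binding energy against monomers in the same field.

First, turn off automatic reorientation and follow one conformer. At every field, optimize the dimer and compute harmonic frequencies, say with CCSD/aug-cc-pVTZ.

Second, and this matters most, optimize a lone methanol in each of those fields with its dipole aligned. The field stabilizes single molecules too, and zero-field references would count that as binding.

Third, compute CCSD(T) energies and extrapolate to the basis set limit, using (64E₄ − 27E₃)/37 for the quadruple- and triple-zeta correlation energies.

Fourth, plot D(F) = 2E_methanol(F) − E_dimer(F). Larger means stronger. Tell your reader that D includes the cost of deforming and reorienting the monomers.

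Fifth, find the donor O–H stretch from its displacements and plot Δν = ν(F) − ν(0), with the lone molecule's shift as a control. A growing red shift and a lengthening O–H bond support strengthening. Leave the bends alone, since they can move either way.

Sixth, plot Δν against D. Expect qualitative agreement above roughly 0.5 V/Å. Near that field, the stretch can shift red while binding stalls or slightly weakens, and then you believe the energy.

To check the mechanism, run symmetry-adapted perturbation theory with the field on, comparing its total with the coupled-cluster interaction energy of monomers frozen as they sit in the dimer.

These expectations rest on a few isolated dimers, so locate methanol's onset yourself, and don't assume it holds for the liquid. Watch for convergence trouble beyond about 1.5–2.5 V/Å.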